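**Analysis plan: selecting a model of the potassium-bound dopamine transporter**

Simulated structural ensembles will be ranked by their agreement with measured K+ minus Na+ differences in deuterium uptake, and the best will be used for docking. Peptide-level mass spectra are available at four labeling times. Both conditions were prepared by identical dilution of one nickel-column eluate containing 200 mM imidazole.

Ranking will use only differences that persist without imidazole. Matched carryover can affect one state alone, so fitting the existing data could favor an ensemble that reflects the additive. Imidazole can raise serotonin transporter exchange in K+ while sparing Na+, but our protein needs its own test.

We will dialyze protein into each buffer, confirm ligand binding, and label with and without imidazole at the original carryover levels and pH. For each peptide and time, bias will be the ion difference with imidazole minus that without, judged against replicate error.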